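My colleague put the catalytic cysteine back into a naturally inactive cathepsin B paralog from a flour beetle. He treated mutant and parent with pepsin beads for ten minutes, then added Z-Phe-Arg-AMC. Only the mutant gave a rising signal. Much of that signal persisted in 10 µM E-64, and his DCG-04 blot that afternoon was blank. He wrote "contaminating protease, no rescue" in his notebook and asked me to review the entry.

Most people would reach for E-64 first, since it reliably silences ordinary cysteine cathepsins. Here it cannot settle the question. Repairing one residue leaves the paralog's other substitutions in place, and the enzyme may cut substrate while reacting poorly with inhibitors and probes. It may also have digested itself before labeling. These explanations are tentative, but his silent parent already argues against a shared contaminant.

I would replace the verdict with "possible rescue" and repeat the work with fresh, matched preparations. He should activate at pH 4 and room temperature, withdrawing samples at 1, 2, 5, 10 and 30 minutes. Each gets 10 µM pepstatin A, a spin to remove beads, and an immediate assay beside the parent, untreated zymogen and a pepsin-only mock. A gel must show that the parent matured and survived.

If the mutant's initial rate reproducibly increases with processing and dose while parent and mock remain flat, he has restored activity. Protein digestion in pepstatin would confirm it. Neither the surviving signal in E-64 nor the empty blot would cancel that conclusion.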